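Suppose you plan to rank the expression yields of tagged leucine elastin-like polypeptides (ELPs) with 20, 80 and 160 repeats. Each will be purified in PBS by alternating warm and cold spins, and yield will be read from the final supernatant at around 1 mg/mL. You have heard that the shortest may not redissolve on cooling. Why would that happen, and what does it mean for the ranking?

**1. Why would the shortest behave differently?**

Chain length is the likely reason, although the tag also accounts for more of a short chain. The behavior itself is known for one tagged 20-repeat leucine ELP, which stays aggregated after heating and a few minutes at 5 °C. Its 80- and 160-repeat counterparts redissolve, but only near 5 °C.

**2. How could this distort the ranking?**

Anything still precipitated leaves with the cold-spin pellet, so poor recovery can pass for poor expression. The short construct reportedly leaves such precipitate above about 0.4 mg/mL. Laboratories disagree in their findings, so test yours.

**3. What should you do before comparing yields?**

Take a little of each preparation through the warm step and warm spin. Resuspend to working concentration in ice-cold PBS, mix gently on ice for 30 minutes and spin cold. Run supernatant and pellet on a gel beside an unheated aliquot. If much stays in the pellet, shorten the warm step and bath sonicate on ice before the cold spin. Rank the constructs once the gel confirms recovery.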